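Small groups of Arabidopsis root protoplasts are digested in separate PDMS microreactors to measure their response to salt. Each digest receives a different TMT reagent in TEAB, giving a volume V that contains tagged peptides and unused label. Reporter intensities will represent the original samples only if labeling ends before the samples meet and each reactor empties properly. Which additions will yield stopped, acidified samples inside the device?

Most people would try hydroxylamine, then formic acid. In PDMS, that sequence can darken channels and generate bubbles, compromising recovery. Yet stopping the label only requires a competing amine, and Tris provides one without bubbling, even in TEAB.

For a 200 mM stock at pH 8 and a 50 mM target, conservation gives 200x = 50(V + x), so add x = V/3. Mixing can take 20 minutes, so shake for an hour. Adding 4V/3 of 10% formic acid then gives 5%. Support is only qualitative, so verify clarity in a blank reactor.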